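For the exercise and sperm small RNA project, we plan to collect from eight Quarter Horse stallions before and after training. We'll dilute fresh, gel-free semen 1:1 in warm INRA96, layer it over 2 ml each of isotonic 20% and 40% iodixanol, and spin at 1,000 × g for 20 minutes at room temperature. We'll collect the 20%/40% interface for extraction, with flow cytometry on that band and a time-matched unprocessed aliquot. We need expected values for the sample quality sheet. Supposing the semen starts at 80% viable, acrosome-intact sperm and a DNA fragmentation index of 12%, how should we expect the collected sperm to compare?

Before we write down an improvement, we should work out which sperm this gradient would actually leave behind. Isotonic 20% iodixanol has a density of roughly 1.11 g/ml, and 40% is around 1.21. Most stallion sperm should fall between those values, so twenty minutes at 1,000 × g ought to carry them through the short upper layer and park them on the lower one. That makes our interface behave much like a cushion.

Could the damaged cells separate anyway? Some with retained cytoplasm may stay higher, but losing an acrosome or carrying DNA breaks does not reliably move a sperm outside such a wide density window. The familiar gains from silica colloids come with gentler spins, where poorer cells lag behind and only the pellet is taken. Our harder spin gives the stragglers time to arrive, and we collect them along with everything else.

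We might instead make the sample worse, although the dense lower layer prevents hard packing and INRA96 protects membranes during this brief handling. Ageing on the bench is covered by the time-matched aliquot. That aliquot does retain more seminal plasma, but over so short a wait this should shift viability only slightly. The band will also contain less light debris, which could flatter its percentages if particles were counted as cells, but ordinary gating on DNA-stained sperm deals with that. A cleaner suspension may help our RNA extraction without the sperm themselves being any healthier.

So we'll enter about 80% viable, acrosome-intact sperm and a DNA fragmentation index of about 12%, described as essentially unchanged from the unprocessed aliquot. Individual collections might reasonably read 75 to 85% and 10 to 14%, respectively, as working expectations rather than acceptance limits. We're fairly confident that there will be no substantial enrichment, though less sure of the direction of any small shift, and the cytometry we have already planned will show that.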